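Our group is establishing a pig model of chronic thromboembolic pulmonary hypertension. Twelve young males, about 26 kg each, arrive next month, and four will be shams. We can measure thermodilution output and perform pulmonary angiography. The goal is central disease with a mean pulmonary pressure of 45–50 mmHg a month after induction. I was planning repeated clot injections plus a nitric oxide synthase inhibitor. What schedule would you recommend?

Schedule three sessions a week apart, but replace both clot and inhibitor with sterile size 0 silk cut to 15 cm. Pigs lyse injected clot, so pressure usually settles under 40 mmHg. Long threads remain as central plugs without any help, whereas short ones are no dependable substitute.

Ventilate on room air at normal carbon dioxide, and record pressure through a thin catheter inside a long 6 Fr sheath. Propel one thread at a time with a forceful saline flush, typically 15–30 per session.

- In week one, treat the left side until mean pressure exceeds 40 mmHg.
- In week two, treat the right, past the cranial lobe branch, until it exceeds 45.
- In week three, return to the left until it exceeds 50.

Falling output, a systemic mean below 60 mmHg or complete angiographic occlusion ends any session early.

Four weeks on, expect roughly 50 mmHg with a compensated ventricle. The method has little independent validation, so confirm central plugs by angiography and necropsy. Budget for acute losses, and remember that silk adds foreign-body inflammation.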